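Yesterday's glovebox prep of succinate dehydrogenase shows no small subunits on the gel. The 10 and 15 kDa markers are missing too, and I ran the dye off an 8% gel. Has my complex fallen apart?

Probably not, and this gel can't tell you. The small membrane anchors, SdhC and SdhD, are typically around 12 to 17 kDa and travel with the dye front on an 8% gel. They will have run off along with your 10 and 15 kDa markers.

Rerun the same sample with a few changes:

- Use a 15% or 4 to 20% gel, or a Tricine gel to separate the two anchors best. Stop with the dye about a centimetre from the bottom.
- Warm the sample in SDS buffer at 37 °C for 20 to 30 minutes, because boiling can aggregate hydrophobic subunits.
- Load about 5 and 20 µg, since the anchors stain weakly. Use silver if Coomassie is marginal.

You should see the flavoprotein near 65 to 70 kDa, the iron-sulfur subunit near 27 to 30 kDa and one or two fainter bands below. Keep the stock cold and anaerobic meanwhile, although the gel sample can come out into air.

Only if the small markers are present and the anchors are still absent would I suspect the prep. In that case, measure succinate-dependent quinone reduction and its sensitivity to a quinone-site inhibitor suited to your species. That needs the anchors, whereas the PMS/DCPIP assay can work without them. If it fails, check that detergent stayed above its critical micelle concentration in every buffer.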